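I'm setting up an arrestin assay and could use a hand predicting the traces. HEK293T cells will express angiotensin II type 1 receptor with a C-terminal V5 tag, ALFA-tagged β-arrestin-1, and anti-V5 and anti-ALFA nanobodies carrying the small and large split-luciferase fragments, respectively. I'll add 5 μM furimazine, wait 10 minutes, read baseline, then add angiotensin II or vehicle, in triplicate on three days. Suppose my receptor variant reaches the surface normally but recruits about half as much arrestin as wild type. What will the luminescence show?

Your receptor's C-terminal V5 tag faces the cytoplasm, so both nanobodies can reach their targets. When angiotensin II brings arrestin to the receptor, the luciferase fragments come together and produce light. The standard small and large fragments have weak affinity for each other, so they should follow recruitment without locking the complex together.

If the anti-V5 nanobody also bound ALFA, both fragments could end up on arrestin molecules, reducing receptor labelling and distorting the signal. But the tags have unrelated sequences, and these nanobodies recognize their own epitopes selectively. Cross-binding would have to compete with the very tight ALFA–nanobody interaction, so it is unlikely to matter. Leaving out the V5 tag would provide a simple background check.

Signal size also depends on how much of each component is expressed, and excess free nanobody adds background. With matched transfections and normal surface delivery, that should be similar for both receptors, although it makes raw fold changes a poor measure of relative recruitment. Likewise, furimazine signal drifts downward over time, but usually slowly compared with recruitment, and your vehicle wells track most of that drift.

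You should see a fairly steady baseline after the ten-minute wait, then an agonist-dependent rise beginning within about a minute and levelling off over roughly 5–15 minutes. This receptor holds arrestin stably, including after internalization, so the wild-type response should be sustained, while vehicle traces stay flat or sag gently. The variant should give a similar trace with about half the increase above vehicle, provided its defect doesn't also change the kinetics. Normalize each well to its baseline, correct for vehicle and compare the increases. For example, if wild type reaches five times baseline, expect the variant at about three times, given similar baselines.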